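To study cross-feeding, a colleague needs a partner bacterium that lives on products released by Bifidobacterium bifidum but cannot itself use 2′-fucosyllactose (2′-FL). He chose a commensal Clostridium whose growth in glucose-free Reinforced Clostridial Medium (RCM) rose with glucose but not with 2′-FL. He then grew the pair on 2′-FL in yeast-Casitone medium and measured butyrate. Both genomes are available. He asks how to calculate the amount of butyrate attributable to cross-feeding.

The calculation depends on what the Clostridium does alone in the coculture medium, and he has not measured that. Clostridia showing no response to 2′-FL in RCM can consume it in yeast-Casitone medium, so some of his butyrate could come from direct use. His glucose control tests none of the additional machinery that 2′-FL requires. This medium effect rests on little evidence and its cause is unknown, so he should test his own isolate as follows.

First, he should grow it alone in both media with 1% 2′-FL, about 20 mM. Each medium needs no-sugar, glucose and uninoculated controls, plus a known user. He should repeat the coculture alongside, with and without sugar.

Second, he should follow growth for 48 hours, subtract the no-sugar curve area from the 2′-FL area within each medium, and compare that difference with replicate variation.

Third, whatever the curves show, he must measure residual sugar. Thin-layer chromatography beside uninoculated medium and 2′-FL, lactose and fucose standards will do. Accumulation of both products indicates only cleavage, while leftover fucose alone fits consumption of the lactose portion.

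Fourth, he should measure acetate and butyrate against the no-sugar cultures.

Fifth, if the isolate still looks negative, he should search for an intact GH95 fucosidase gene, then check both for a secretion signal and for a fucosyllactose transporter with its binding protein. GH95 argues for further media mainly when one of these is present.

Sugar loss with extra growth or acid in either medium makes the isolate a user, and his design needs another partner. Intact sugar across media, with the known user consuming it, supports "use not detected" under those conditions. He can then estimate partner-dependent butyrate as the coculture value minus the Clostridium-only value, both from yeast-Casitone medium and each corrected for its no-sugar control.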